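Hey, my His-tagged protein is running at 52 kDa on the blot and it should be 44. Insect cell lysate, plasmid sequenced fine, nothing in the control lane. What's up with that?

It's most likely your protein, either migrating anomalously or carrying a modification. Acidic, proline-rich or disordered proteins often run this much high, which needs no fixing. First, though, check that 44 kDa covers the whole open reading frame, including tags, linkers and any vector sequence before the first in-frame stop. Compare a second ladder too, since prestained markers can be several kDa off.

If the protein has a signal peptide or passes through the ER, glycosylation becomes my first bet. Insect N-glycans add roughly 1 to 2 kDa each, so several could explain it. Treat denatured lysate with PNGase F for an hour at 37 °C beside a mock digest, and look for a drop. Some insect glycans resist it, especially in High Five cells, so if nothing moves, try expressing with tunicamycin.

For a cytosolic protein, try lambda phosphatase for 30 minutes at 30 °C, in lysate without phosphatase inhibitors or EDTA. Use fresh reducing agent in the sample buffer either way.

If the band stays put, purify a little on nickel resin and get an intact mass. A result of 44 kDa means it just runs slowly, and you can carry on.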